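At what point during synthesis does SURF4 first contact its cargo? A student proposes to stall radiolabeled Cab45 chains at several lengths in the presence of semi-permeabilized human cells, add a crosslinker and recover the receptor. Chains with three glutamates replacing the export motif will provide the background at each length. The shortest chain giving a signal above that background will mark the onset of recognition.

Begin with how the chains are processed. Cleavage exposes the three-residue motif, and the sequon immediately after it receives a glycan. In this translation system, the glutamate replacement permits cleavage of Cab45 but prevents that glycosylation.

Write the crosslink signal as S(motif, glycan). For processed chains, the proposed subtraction is then:

D = S(intact, present) − S(mutant, absent).

Adding and subtracting S(intact, absent) gives:

D = [S(intact, present) − S(intact, absent)] + [S(intact, absent) − S(mutant, absent)].

Only the second bracket isolates the motif. The first is any contribution from the glycan, which could shift the apparent onset. Making both constructs Asn-to-Gln at the sequon measures the second bracket alone.

Because laboratories disagree on glycan loss in acidic mutants, test the premise. Run long chains of both types with and without PNGase F, making sure that wild type shifts. Equal shifts justify the original subtraction. If the mutant shifts less or stays put, and the digested bands coincide, build both length series in the Asn-to-Gln background and read the onset from their difference.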